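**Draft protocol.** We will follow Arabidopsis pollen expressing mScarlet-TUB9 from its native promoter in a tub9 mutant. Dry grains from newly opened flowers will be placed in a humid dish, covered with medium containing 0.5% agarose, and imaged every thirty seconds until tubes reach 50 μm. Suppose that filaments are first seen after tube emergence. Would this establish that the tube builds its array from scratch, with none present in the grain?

**Comments.** This treats the first sighting of a structure as its birth. That is valid only if detection is equally good throughout the recording. Otherwise, something that already exists seems to arise wherever the label first becomes effective.

Here that change may coincide with germination. The TUB9 fusion can mark tubes clearly while staying diffuse in grains that contain microtubules. Your movie would then place their origin too late and in the wrong compartment. The native promoter and mutant background don't prevent this, and its cause remains uncertain. Reports from different labs are inconsistent, so test it in your material.

Switching to EB1 is unlikely to help. The better prospect for seeing both stages is the MAP4 microtubule-binding domain (MBD), tagged at its N-terminus.

1. Immunostain hydrated, ungerminated grains from your line and wild type for β-tubulin. Arrays there would rule out the proposed reading.
2. Transform wild type with LAT52::mCherry-MBD, and take a moderately fluorescent line to homozygosity.
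3. Verify germination, growth rate and fertility, and reject bundling beyond that in stained wild type.
4. Check that filaments vanish after about 15 minutes in 1.5 μM oryzalin.
5. Film as drafted, watching for assembly within one to two minutes and entry into the tube at roughly 6.5 μm.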